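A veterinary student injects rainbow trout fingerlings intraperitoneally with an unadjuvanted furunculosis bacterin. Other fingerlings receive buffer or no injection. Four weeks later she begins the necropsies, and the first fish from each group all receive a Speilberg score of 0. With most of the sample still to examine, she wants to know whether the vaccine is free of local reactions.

These are trout, which can develop pigment without adhesions.

1. What do her zeros establish? They show only that adhesions are absent, since Speilberg introduces pigment at grades 5–6.

2. How should she score the rest? She should add separate pigment and adhesion grades (0 none, 1 single, 2 moderate, 3 extensive), inspecting fat underlying the puncture. Even plain bacterin can often leave spots there.

3. What would still escape her? All these scores miss fluid and microscopic fibrin. She should record distension and fluid, stain sections with martius scarlet blue, and compare with both controls.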